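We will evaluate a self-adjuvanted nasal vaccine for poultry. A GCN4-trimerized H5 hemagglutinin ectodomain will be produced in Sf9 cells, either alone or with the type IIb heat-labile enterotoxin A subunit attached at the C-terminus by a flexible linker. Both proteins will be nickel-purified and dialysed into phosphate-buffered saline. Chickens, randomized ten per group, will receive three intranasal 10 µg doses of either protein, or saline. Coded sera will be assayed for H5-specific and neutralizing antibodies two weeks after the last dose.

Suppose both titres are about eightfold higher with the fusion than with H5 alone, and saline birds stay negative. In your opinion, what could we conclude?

Let's follow both proteins from cell to bird. They share the GCN4 trimerizer, insect glycosylation, nickel purification and dialysis, which removes imidazole and puts them in the same buffer. The fusion partner is the main difference, so we should ask what else it does.

Could it misfold H5 or cover the receptor-binding site? It sits on a flexible linker at the C-terminal end, far from the head. Serious damage would also tend to lower neutralizing titres relative to binding titres, whereas we see both rise eightfold. For folding to explain the gain, the unfused protein would have to be largely defective, which is unlikely for a standard GCN4-stabilized ectodomain.

Could something ride through the nickel column? Residual baculovirus and host material can stimulate innate immunity, and the two preparations need not be equally pure. But we would need a large, one-sided carryover to get eightfold from proteins made the same way. Nothing here suggests that, and Sf9 expression avoids the heavy endotoxin burden of bacterial production.

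We also dose by total mass, so 10 µg of fusion contains roughly a quarter to a third less H5. That modest difference works against the fusion.

We can therefore conclude that attaching the A subunit makes this H5 substantially more immunogenic intranasally in chickens, giving about eightfold higher serum binding and neutralizing titres without a separate adjuvant. That supports the self-adjuvanting design. We have not established whether the gain requires the subunit's enzymatic activity, nor measured mucosal IgA or protection against challenge.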